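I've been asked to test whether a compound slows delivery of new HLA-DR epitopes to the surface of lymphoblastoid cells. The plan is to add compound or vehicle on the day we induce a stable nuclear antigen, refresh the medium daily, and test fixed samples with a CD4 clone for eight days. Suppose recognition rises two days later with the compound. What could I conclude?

My readout sits at the end of a chain, and I'd be starting the whole chain at once. A delay anywhere would look the same, particularly in a slow early stage.

Here that stage is antigen accumulation. Even untreated cells take 36–48 hours to be recognised, and a week or more to level off. A compound that merely reduced antigen synthesis could shift the curve, and I'd wrongly credit it with blocking delivery. I could claim only that presentation after induction is delayed.

Better to let presentation plateau without compound and then watch replacement itself. Class II epitopes can be stripped from these cells, just as class I can, without ending their ability to present. I'll wash in PBS, give them 20 minutes on ice in citrate/phosphate at pH 3.1, neutralise with excess medium and wash again. An aliquot fixed immediately should read near background. Then I'll split the rest into compound and vehicle, each with its own unstripped partner, check viability, and compare recovery in samples fixed from the first hours onwards.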